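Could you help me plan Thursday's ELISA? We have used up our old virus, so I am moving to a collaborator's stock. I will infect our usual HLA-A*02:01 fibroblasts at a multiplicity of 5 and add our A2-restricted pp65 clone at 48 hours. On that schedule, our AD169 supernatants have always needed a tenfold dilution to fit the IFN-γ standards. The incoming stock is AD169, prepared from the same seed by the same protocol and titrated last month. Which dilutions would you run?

Recognition of pp65 through HLA-A2 can fall to background when T cells are added this late to a clinical-like strain such as TB40-BAC4, probably because less pp65 arrives and US11 prevails. Reports on that vary, so such a switch would need a pilot. Your new stock is still AD169, with its abundant pp65, so your earlier readings are the right guide.

Keep 1:10, bracketed by 1:5 and 1:20 to check for batch variation. Include your normal controls, correct for dilution, and report (infected − uninfected) / (peptide-loaded − uninfected).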